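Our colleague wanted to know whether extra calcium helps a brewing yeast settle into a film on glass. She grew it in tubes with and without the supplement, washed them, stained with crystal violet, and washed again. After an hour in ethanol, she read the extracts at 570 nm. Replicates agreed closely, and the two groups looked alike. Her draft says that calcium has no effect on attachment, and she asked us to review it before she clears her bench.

Ethanol can leave crystal violet in a biofilm, and the share left behind can depend on the treatment. If calcium makes the film hold dye more tightly, precise, matching readings could hide heavier staining. She should drain those same tubes and give every one, including controls, 10% (v/v) acetic acid at the volume used for ethanol. After an hour, she should read at 570 nm against acetic acid and report the group comparison for both fractions. Until then, she can say only that ethanol-extractable dye did not detectably differ.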